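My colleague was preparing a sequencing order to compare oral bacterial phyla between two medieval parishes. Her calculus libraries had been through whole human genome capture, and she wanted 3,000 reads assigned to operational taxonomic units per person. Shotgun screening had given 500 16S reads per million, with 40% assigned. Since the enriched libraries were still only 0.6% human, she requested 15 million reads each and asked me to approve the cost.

I would budget 30 million each. Low human content does not protect the assignment rate, which capture can cut by about half even as the 16S share holds and human fragments get longer. Divide the target by the product of 16S yield, shotgun assignment rate and a retention factor: 3,000 ÷ (500 × 0.40 × 0.5) gives 30 million reads. The parish comparison remains reasonable because the assigned reads give similar phylum profiles. Since 0.5 is provisional, she should sequence a few libraries before and after capture, checking assignment and duplication, before ordering.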